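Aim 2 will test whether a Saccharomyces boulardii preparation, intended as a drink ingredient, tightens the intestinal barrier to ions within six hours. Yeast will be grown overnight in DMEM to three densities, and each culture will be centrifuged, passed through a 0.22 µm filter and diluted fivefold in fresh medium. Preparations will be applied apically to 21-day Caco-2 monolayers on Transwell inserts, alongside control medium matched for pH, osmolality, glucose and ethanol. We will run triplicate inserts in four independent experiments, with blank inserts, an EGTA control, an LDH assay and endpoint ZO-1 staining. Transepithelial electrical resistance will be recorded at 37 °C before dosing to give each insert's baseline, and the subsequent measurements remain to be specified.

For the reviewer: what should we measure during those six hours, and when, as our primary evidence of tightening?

The claim concerns ions, and electrical resistance directly reports how readily ions cross the monolayer. A tracer such as fluorescent dextran reports the passage of much larger molecules and could stay flat despite real tightening. The issue is therefore whether anything in this preparation could make resistance misleading.

Live yeast could keep fermenting in the insert or settle on the cells, but centrifugation and filtration remove them. What reaches the monolayer is spent medium containing secreted products, acids and ethanol, with some nutrients depleted. The matched control covers the main consequences of fermentation, and four parts fresh medium should largely restore the nutrients. Acetate or another metabolite may still act on the cells, but that would be a real effect of the preparation. Any remaining difference in the conductivity of the liquid should be small and would appear in the blank inserts.

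Injury is also unlikely to mislead, since it usually lowers resistance and the LDH assay checks for it. EGTA will show that the measurement responds when junctions open. Resistance does include a route through the cells, so reduced channel activity could contribute to a rise. That limits claims about mechanism, even with ZO-1 staining, but the stated aim is a tighter barrier to ions.

Timing matters because changing the apical medium briefly disturbs resistance. Readings in the first half hour may mostly reflect handling, whereas hourly readings thereafter should distinguish a sustained rise from a passing one.

I am confident that resistance is the right primary measurement, and the applicants should proceed with it. They should read the same inserts at 30 minutes, at one hour and then hourly through six hours, at 37 °C as for the baseline. Each value should be blank-subtracted, corrected for area and expressed relative to that insert's baseline. The primary comparison should be the area under the curve from one to six hours against matched medium, with triplicates averaged and the four experiments treated as the replicates. A sustained rise above control, particularly one that grows with yeast density, would support tightening.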